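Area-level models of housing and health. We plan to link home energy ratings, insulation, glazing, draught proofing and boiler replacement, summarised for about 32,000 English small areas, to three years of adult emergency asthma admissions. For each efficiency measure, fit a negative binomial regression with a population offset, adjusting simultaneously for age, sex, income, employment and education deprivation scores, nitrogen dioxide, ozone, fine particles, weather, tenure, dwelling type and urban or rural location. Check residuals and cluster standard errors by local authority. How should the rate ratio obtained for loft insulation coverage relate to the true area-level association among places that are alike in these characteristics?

The model estimates how admission rates vary with loft insulation coverage when the listed characteristics are held fixed. The deprivation scores overlap heavily, as do the pollutants, which might seem to threaten that estimate. However, correlation among covariates makes their own coefficients imprecise without biasing the insulation coefficient or weakening their joint adjustment.

What matters for precision is how well the covariates together predict insulation coverage. Even if they explained 80% of its variation, the standard error would only be a little more than twice what it would be with uncorrelated coverage, which is easily affordable with 32,000 areas. Coverage also varies with local schemes and household uptake, so ample independent variation should remain. The negative binomial model accommodates overdispersion, and clustering allows for shared influences within local authorities.

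Provided the residual checks are satisfactory, the fitted rate ratio should lie close to the true adjusted area-level association, differing by sampling error that is fairly represented by its probably narrow confidence interval.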